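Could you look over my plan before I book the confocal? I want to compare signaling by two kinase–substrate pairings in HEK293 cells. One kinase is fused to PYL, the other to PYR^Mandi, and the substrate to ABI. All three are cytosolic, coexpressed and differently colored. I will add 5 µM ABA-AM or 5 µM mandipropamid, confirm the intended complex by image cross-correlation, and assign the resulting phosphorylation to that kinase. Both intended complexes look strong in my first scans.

Settle the ABA-AM dose first. At 5 µM it can also weakly activate PYR^Mandi, which was engineered from an abscisic acid receptor, and competing PYL will not prevent this. You could credit phosphorylation to the wrong kinase. Mandipropamid should leave PYL alone.

1. Measure both complexes under each ligand at 5 µM by raster spectral image correlation spectroscopy, using cells whose three intensities lie within threefold.
2. For each pair, calculate max(Gij/Gi, Gij/Gj), where Gij is the cross-correlation amplitude and Gi and Gj are the autocorrelation amplitudes.
3. Fit a diffusion model to the cross-correlation. Weak binding yields sensible parameters. Score zero if noise prevents a meaningful fit.
4. Subtract the unlinked-fluorophore value and normalize to tandem fusions, both from that day.
5. Lower ABA-AM, trying 200 nM, where unwanted binding should fall below about a tenth. Confirm that enough PYL complex remains, since at matched submicromolar doses ABA-AM may give only half the binding that mandipropamid does.

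These doses have limited support, from COS-7 cells, so let your own titration decide.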